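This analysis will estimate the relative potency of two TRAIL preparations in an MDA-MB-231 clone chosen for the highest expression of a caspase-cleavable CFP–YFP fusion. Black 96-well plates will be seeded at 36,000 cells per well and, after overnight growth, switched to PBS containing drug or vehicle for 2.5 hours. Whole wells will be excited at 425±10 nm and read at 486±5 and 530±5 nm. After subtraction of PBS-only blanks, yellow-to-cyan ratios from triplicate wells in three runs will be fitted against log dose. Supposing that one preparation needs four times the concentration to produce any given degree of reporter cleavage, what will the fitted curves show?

Let's follow the signal from the added TRAIL to the fitted number. TRAIL binds its receptors, caspases cut the reporter, and yellow emission falls while cyan rises. Some TRAIL could stick to plastic in protein-free PBS, but our assumed fourfold difference already refers to the concentration needed for cleavage. The 2.5 hours in PBS is a mild stress shared by both preparations.

Next, where does the cleaved reporter go? Cells may round up or detach, but we read whole wells without a wash, so both fragments stay in the well. Little should be lost over this short interval, and equal cleavage should bring similar changes in shape.

Then we collect the light. PBS blanks remove plate and buffer background but leave cellular autofluorescence, which 425 nm light does excite, notably from flavins. With 36,000 cells of the brightest clone, it should be a small share of the signal. Even a sizeable share would compress both curves alike. To alter relative potency, it would have to differ between preparations at equal cleavage, and we have no reason to expect that. Likewise, cyan spilling into the yellow channel and taking a ratio make the readout nonlinear in cleavage, but the same cleavage still gives the same ratio.

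We should therefore see two descending curves of the same shape and plateaus, with the weaker preparation shifted right by log10(4), about 0.60 log units. Provided the doses span both transitions, its fitted EC50 will be four times higher, giving a relative potency of 0.25. The absolute midpoints belong to this clone and these conditions, but the fourfold shift is preserved.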